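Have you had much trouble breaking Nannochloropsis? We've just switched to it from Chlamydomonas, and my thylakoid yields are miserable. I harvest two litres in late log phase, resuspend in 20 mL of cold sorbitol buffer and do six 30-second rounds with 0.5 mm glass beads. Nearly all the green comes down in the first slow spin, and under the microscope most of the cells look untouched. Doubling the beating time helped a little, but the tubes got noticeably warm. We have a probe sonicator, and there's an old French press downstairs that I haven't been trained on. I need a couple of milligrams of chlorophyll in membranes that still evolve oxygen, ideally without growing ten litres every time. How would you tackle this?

I'd get trained on the French press. Nannochloropsis cells are only 2 to 4 microns across and have a much tougher wall than Chlamydomonas, so 0.5 mm beads mostly miss them. Two litres should be enough, since it will usually contain several milligrams of chlorophyll or more.

Wash the cells and resuspend them in 15 to 20 mL of 0.4 M sorbitol, 50 mM HEPES at pH 7.5, 10 mM NaCl, 5 mM magnesium chloride and 5 mM calcium chloride, with protease inhibitors. Adding 1 M glycine betaine helps protect oxygen evolution. Chill the pressure cell and make two or three passes at about 20,000 psi, within its rating, collecting on ice in dim light. Spin at 2,000 to 3,000 g for five minutes and press the pellet again if it holds most of the green. Collect the membranes at 40,000 g for 30 minutes, wash once and resuspend at about 1 mg of chlorophyll per mL.

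While you wait for training, try 0.1 mm zirconia or glass beads with a thick cell paste in screw-cap tubes half filled with beads. Use a proper bead mill if you can, starting with six to eight 20-second bursts at full speed and two minutes in ice water between them. This may work well enough to keep. I'd leave the sonicator until last, because the dose that opens these cells tends to damage PSII.

After each pass or pair of bursts, spin a small aliquot and measure the fraction of chlorophyll remaining in the supernatant. Use a chlorophyll a equation, since there is no chlorophyll b. Check oxygen evolution with about 0.5 mM DCBQ and 1 mM ferricyanide, and stop when extra breakage starts costing activity. If the cells still resist, harvest a couple of days earlier, as older cultures tend to be tougher.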